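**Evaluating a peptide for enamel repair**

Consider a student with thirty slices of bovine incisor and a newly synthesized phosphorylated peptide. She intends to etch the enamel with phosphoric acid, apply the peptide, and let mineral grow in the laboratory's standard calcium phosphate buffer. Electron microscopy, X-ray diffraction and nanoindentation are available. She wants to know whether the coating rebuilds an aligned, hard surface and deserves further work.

The growth medium is her most important choice. Two related peptide coatings guide ordered regrowth on etched bovine enamel in artificial saliva, but after three days in supersaturated remineralization buffer their deposits are disordered, like those on uncoated enamel. Whether her peptide shares this behavior is an open question, so a screen in buffer alone could discard a useful coating.

Spontaneous precipitation may overwhelm the coating, or the buffer may lack growth modifiers such as magnesium or polymers. Neither explanation is established, and dilution is not a proven remedy. She should proceed as follows.

1. Coat etched slices with 25 µM preassembled peptide for 12 hours.
2. Prepare uncoated and unmodified-peptide controls, and reserve etched-only and sound enamel as references. Add a known effective coating if one is available.
3. Incubate the coated slices and controls at 37 °C in commercial artificial saliva, replacing it daily. The Gladness product works, while other recipes need checking.
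4. Continue for six days. Effective coatings show early order at three days and a compact, ordered layer at six.
5. Examine cross-sections by scanning electron microscopy and measure hardness by nanoindentation. An effective coating should restore most of the lost hardness, with wide scatter, and controls almost none.

Hydroxyapatite diffraction peaks cannot establish repair, since etched enamel and disordered deposits also produce them. Calcium and phosphate uptake can rise even with an ineffective coating.

If she prefers the buffer, she can run coated and uncoated slices in both media for six days and compare them with etched-only enamel. She may keep the buffer for this peptide if only the coated slices gain an ordered, hard layer in it. If that happens only in saliva, she should switch.

Failure in both media requires a known effective coating to distinguish a poor peptide from a poor setup. She should advance the peptide if it repairs enamel, and reject it for these conditions if it fails in saliva while another coating succeeds beside it.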